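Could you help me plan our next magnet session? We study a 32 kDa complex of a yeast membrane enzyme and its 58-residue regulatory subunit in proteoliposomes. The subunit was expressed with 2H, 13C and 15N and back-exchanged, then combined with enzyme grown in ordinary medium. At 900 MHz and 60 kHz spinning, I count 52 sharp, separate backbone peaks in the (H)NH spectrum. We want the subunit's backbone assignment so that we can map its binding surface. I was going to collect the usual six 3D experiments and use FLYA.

Your plan fits this sample. The usual six run into trouble when a whole protein of about 30 kDa is labeled. Amides then overlap, carbons cannot be grouped reliably by residue, and it pays to reserve time for a 4D CO/CA pair or a 3D nitrogen-linking pair. Your enzyme is unlabeled and effectively invisible in these experiments. You are assigning 58 residues with resolved amides, so you can proceed normally.

1. Collect (H)CANH first. It supplies each amide's own CA shift and a benchmark for sensitivity.

2. Try the longer experiments briefly, and divide the session according to their signal. The CB experiments will probably need the largest share.

3. Collect (H)(CO)CA(CO)NH for the preceding CA. Add (H)CO(CA)NH and (H)CONH for the residue's own and preceding CO, followed by (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH for its own and preceding CB.

4. Reference the spectra consistently, pick the peaks and make sure all six experiments are defined in the FLYA library. Supply only the subunit's sequence.

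5. Start ten runs with a population of 50 and 15,000 iterations. Allow 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen.

6. Retain shifts on which at least 80% of runs agree. Count a residue only if it has at least two assigned backbone atoms and lies in a stretch of two or more such residues.

7. Repeat the calculation with subsets of the peak lists to see whether coverage has leveled off, and then finish by hand. Follow every automated stretch through the strips, because the program can be consistent and still be wrong.

A few residues may remain missing because they move too much or did not regain their amide protons. Higher-dimensional spectra would not bring those signals back, so spend your session on good signal in the standard six.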